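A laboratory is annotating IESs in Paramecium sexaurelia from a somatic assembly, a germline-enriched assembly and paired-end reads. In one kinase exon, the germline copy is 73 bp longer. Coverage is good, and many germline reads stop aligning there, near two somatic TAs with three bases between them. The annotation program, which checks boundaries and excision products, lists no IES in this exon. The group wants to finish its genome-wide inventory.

The telling detail is that two somatic TAs sit only three bases apart. Each could be the remnant of a separate excision.

**1. Why might the program have listed nothing?**

Three bases cannot anchor an alignment, so two IESs flanking them would appear as one 73 bp insertion. Excision between the outermost TAs would remove 78 bp, including the spacer and one TA that should stay. The product would be five bases too short, and the program would reject the whole candidate.

**2. How should this exon be tested?**

Search within the germline segment for two TAs enclosing the same three bases. Treat the first as the right boundary of one element and the second as the left boundary of another. Both elements must have TA at each end and reach the confident minimum of about 26 bp, counting one TA. Their lengths must add to 73, as 28 and 45 would, and deleting both must recreate the somatic exon base for base. If so, annotate two IESs, noting any alternative split. Since the match could be accidental in AT-rich sequence, confirm that reads cross the spacer and the outer junctions.

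**3. What must happen before the inventory is final?**

Repeat the single-deletion screen with all equivalent gap placements, preserving whatever fails. Independently list pileups of alignment ends without selecting for TA, and check that almost all nevertheless fall at one. Cross-reference the lists, obtaining rejected insertions or local reassemblies for unmatched pileups. Apply the test above to all these leftovers, with spacers ranging from one base to the aligner's reliable resolution.

Neither the test's accuracy nor the abundance of pairs is established, so amplify and sequence several disputed loci from another DNA preparation. Measure recovery of cloned IESs, recognising that none may be paired. Treat nested IESs separately, as they leave no somatic junction of their own.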